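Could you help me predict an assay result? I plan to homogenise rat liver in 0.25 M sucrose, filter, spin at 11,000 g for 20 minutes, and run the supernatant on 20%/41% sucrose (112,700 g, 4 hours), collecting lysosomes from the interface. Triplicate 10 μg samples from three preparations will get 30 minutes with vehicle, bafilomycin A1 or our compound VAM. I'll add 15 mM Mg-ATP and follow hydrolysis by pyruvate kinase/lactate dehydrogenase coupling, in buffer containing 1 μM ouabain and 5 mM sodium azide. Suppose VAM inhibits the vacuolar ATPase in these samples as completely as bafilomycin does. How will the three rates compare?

Vehicle will give the highest rate, and bafilomycin and VAM will give lower rates that match within experimental error. Neither will fall to zero.

The coupled assay reports ADP from any source as a fall in NADH absorbance. The vehicle rate is therefore V-ATPase activity plus background, while both inhibitors leave just the background, provided VAM does not also inhibit other ATPases or the coupling enzymes.

Could mitochondria and endosomes in the fraction distort this comparison? They would have to contribute activity that responds differently to the two drugs. Most mitochondria pellet at 11,000 g, and 5 mM azide suppresses the ATPase of those that remain, with any residue shared by all three treatments. Endosomes carry V-ATPase themselves, which on your assumption both drugs block equally. That spin also pellets many lysosomes, so the interface is best described as a mixed light-membrane fraction, but its composition affects the size of the drop without separating VAM from bafilomycin.

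The background may be substantial, since liver membranes contain other ATP-hydrolysing enzymes and 1 μM ouabain barely inhibits the rat liver sodium pump. For each preparation, subtract the mean bafilomycin rate from the mean vehicle rate to obtain V-ATPase activity. The decrease with VAM should be about 100% of that difference.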